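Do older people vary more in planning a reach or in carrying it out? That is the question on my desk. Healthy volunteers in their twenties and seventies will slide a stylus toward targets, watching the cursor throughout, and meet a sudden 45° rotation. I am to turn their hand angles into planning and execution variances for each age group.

These variances are my outcome, so it matters that a constant-noise two-rate fit overlooks their growth during learning. First I'll plot each group's residual variance and lag-one autocovariance over 21-trial windows. A joint rise at onset points toward planning noise, though whether it follows error or the fast state is unsettled. For state scaling, I add κ²(m² + P) to the fast process's constant planning variance, with κ free. Its mean m and variance P come from the model and rotation schedule, never from filtering movements. Wherever both curves rise, I'll fit both scalings before comparing ages.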